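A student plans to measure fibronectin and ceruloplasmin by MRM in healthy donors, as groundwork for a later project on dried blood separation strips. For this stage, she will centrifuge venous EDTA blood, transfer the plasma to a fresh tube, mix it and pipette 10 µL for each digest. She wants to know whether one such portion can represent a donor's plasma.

**1. When does sampling position affect a plasma protein result?**
It does in plasma dried on glass-fiber lateral-flow strips, where the 5 mm bordering the red cells can yield almost twice the protein per area of the next 15 mm.

**2. Does that apply to her samples?**
No. Her plasma is a mixed liquid, already removed from the cells, so its composition is the same throughout the tube.

**3. What should she do?**
No portion needs discarding. She should pipette 10 µL from the mixed tube and digest it as planned.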